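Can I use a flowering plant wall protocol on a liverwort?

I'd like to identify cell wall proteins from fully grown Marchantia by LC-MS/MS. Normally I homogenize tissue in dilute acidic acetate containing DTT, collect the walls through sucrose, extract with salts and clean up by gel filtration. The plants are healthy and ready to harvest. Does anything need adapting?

Yes, change the homogenization buffer. It should contain 10 mM TCEP, 20 mM DTT and PVPP (start at 1%) before the tissue goes in. Reset the pH to 4.6, as TCEP hydrochloride lowers it.

Your current recipe risks a very dark extract, with oxidized phenolics stuck to proteins, and your gel filtration step won't remove them. This happens even though Marchantia has about as much total phenolic material as trouble-free grass leaves. Unlike DTT, TCEP reduces well in acid. Keep both, because TCEP alone is unproven here, and check your first extract for clear gel bands.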